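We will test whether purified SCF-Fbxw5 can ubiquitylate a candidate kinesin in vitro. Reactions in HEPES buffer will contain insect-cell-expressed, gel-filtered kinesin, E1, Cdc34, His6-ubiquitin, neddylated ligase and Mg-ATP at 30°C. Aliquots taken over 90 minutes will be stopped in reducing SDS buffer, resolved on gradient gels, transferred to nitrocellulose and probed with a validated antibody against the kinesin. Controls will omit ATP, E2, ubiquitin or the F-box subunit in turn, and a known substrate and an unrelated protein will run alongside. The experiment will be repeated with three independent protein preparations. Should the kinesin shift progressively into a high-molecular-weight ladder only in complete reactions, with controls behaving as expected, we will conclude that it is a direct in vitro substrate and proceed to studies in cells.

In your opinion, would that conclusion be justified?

A ladder on this blot means that something recognised by the kinesin antibody is migrating more slowly, so I want to know what could produce one if SCF-Fbxw5 never modified the kinesin. Aggregation during 90 minutes at 30°C is a possibility, but reducing SDS buffer should disperse most aggregates, and resistant ones would also appear without ubiquitin. Phosphorylation by a contaminating kinase would require ATP, but it would not require Cdc34 or ubiquitin.

An insect-cell ligase carried along with the kinesin is a more serious candidate, because gel filtration need not remove a bound partner. However, that enzyme should still work when Fbxw5 is omitted. The same applies to transfer by Cdc34 alone or by the neddylated cullin core, so the F-box omission addresses all three.

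I also wonder whether the ladder could belong to another protein. Cdc34 and F-box proteins can themselves become ubiquitylated, which would make a ubiquitin or His-tag blot ambiguous. Here, detection uses a validated kinesin antibody, so those products should be invisible. Indiscriminate modification by a concentrated ligase should show up with the unrelated protein, while the known substrate confirms that the system works. Poor transfer or epitope masking could hide the largest conjugates, but that would weaken a real ladder without creating a false one.

That leaves the word direct. A trace insect protein could conceivably bridge the kinesin and ligase, although it would have to survive purification in useful amounts three times, and nothing here points to one. Phosphorylation acquired during expression might assist recognition, but the kinesin would still be a direct substrate. Whether the reaction occurs at cellular concentrations is a question your wording properly leaves open.

I am fairly confident that the conclusion would be justified, because the plausible sources of a misleading ladder are already covered and the remaining risk is small. I would go ahead as planned and, given that pattern, proceed to cells.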